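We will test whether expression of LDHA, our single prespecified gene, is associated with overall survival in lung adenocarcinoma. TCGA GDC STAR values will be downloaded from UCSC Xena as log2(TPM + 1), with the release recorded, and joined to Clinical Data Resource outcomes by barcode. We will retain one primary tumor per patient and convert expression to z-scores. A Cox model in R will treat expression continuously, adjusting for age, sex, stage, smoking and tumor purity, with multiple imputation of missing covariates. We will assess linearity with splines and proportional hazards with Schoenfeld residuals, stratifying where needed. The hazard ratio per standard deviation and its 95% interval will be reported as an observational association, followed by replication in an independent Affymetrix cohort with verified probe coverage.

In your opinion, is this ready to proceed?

Bulk LDHA expression measures the gene's share of transcripts from every cell in the specimen, so I first ask what could make it track survival if tumor-cell LDHA were irrelevant. Stromal and immune cells express it too, and their abundance varies with prognosis. Purity adjustment addresses much of that, though imperfectly. Hypoxia and proliferation could also raise LDHA while independently worsening survival. That would undermine a causal claim, but you are reporting an observational association, which would remain true.

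Could the measurement itself create or conceal a relationship? LDHA has related genes and processed pseudogenes, but counting uniquely mapped reads limits misassignment, and the abundant real transcript should dominate. That abundance also makes the added one in the logarithm negligible and a detection floor unlikely. TPM depends on what else is expressed, and tissue handling can disturb RNA profiles. However, an artefact peculiar to TCGA sequencing would be unlikely to recur in different patients measured by hybridization with verified probes.

Next I consider the join. Adjacent normal tissue or repeated samples could distort the estimate, but retaining one primary tumor per patient removes both. Overall survival is a usable endpoint here, and my rough expectation of 180 deaths among 500 patients comfortably supports this model. Unrelated deaths may dilute a cancer-specific effect, but they belong in the outcome you chose. A curved or fading relationship could hide behind a hazard ratio near one, which the splines and residual checks should help expose. Standardizing does not make the two platforms identical, although it allows a sensible comparison of direction and approximate size.

With no underlying association, I would expect an interval compatible with one, or a chance finding that fails replication, so the design can return a recognizable negative.

I would go ahead as planned. I am quite confident that the risk of a misleading result is low for the claim you intend, and that the remaining confounding is fairly reflected in its observational wording.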